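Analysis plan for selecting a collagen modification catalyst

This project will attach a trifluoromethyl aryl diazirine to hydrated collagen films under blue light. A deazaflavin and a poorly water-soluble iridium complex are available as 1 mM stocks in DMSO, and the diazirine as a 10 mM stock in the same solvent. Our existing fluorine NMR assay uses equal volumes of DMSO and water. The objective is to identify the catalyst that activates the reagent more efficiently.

The primary measurement for deazaflavin will be made in PBS at pH 7.4. The existing assay would bias it downward, because the irradiated catalyst converts DMSO into dimethyl sulfone, accelerating its own degradation.

Each reaction will receive 10 µL of catalyst stock, 10 µL of diazirine stock and 980 µL of buffer, leaving 2% DMSO. The iridium complex will be assessed at matching concentrations in 1:1 DMSO/water. The reverse pairings will also be run, since the size of the solvent effect rests on little evidence.

Sealed samples will undergo a 10-minute argon purge and 1, 2, 5 or 15 minutes at 450 nm. They will then be spiked with 100 µM 4-(trifluoromethyl)benzoic acid. The endpoint is percentage conversion, 100 × (1 − R/R₀), where R and R₀ are the diazirine-to-standard ¹⁹F integral ratios in irradiated and dark samples.

Results will be reported separately by medium, with priority given to buffer because the films are treated in water. Selection will be confirmed by modifying collagen under air.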